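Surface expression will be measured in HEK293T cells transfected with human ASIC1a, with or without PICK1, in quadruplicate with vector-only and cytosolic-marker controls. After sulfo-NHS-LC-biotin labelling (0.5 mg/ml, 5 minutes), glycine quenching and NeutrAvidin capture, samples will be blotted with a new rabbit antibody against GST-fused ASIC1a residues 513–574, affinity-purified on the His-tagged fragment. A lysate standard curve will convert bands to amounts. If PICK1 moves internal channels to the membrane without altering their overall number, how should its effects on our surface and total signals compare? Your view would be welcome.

Let's follow the channel through the steps. Sulfo-NHS-LC-biotin modifies accessible lysines, which could spoil an antibody epitope. But our fragment is the cytoplasmic C-terminal tail, numbered as in the 574-residue human isoform, and the charged reagent stays outside intact cells. Glycine quenches it before lysis, so the tail should remain unmodified. PICK1 binds that same tail, but SDS denaturation separates them before the antibody arrives. Neither should appreciably change the signal per channel.

Next come the washes and beads. Damaged cells could admit biotin, or internal protein could stick to NeutrAvidin resin. To mimic trafficking, that contamination would need to be substantial and greater with PICK1. It is unlikely after five minutes of labelling, and our cytosolic marker would reveal significant leakage. Brief labelling and elution of a non-cleavable biotin may recover only part of the surface pool, but a similar fractional loss in both arms cancels in the comparison.

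Then we have the new antibody, which might recognise another protein. Purifying it on the His-tagged fragment removes most anti-GST antibodies, although cross-reactivity through the fragment itself remains possible. To mislead us, another protein would have to run with ASIC1a and supply a sizeable share of the overexpressed band. Our vector-only lanes would expose that. A faint band there could be endogenous ASIC1a, while a strong, transfection-dependent band of the expected size supports the assignment.

So if PICK1 simply redistributes channels, we should see a higher surface signal, an unchanged total signal and a higher surface-to-total ratio. The total lysate already contains both pools, so moving channels between them adds nothing. Reading both bands within the standard curve's range, a purely illustrative shift from 10% to 20% at the surface would double the surface amount while leaving the total flat.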